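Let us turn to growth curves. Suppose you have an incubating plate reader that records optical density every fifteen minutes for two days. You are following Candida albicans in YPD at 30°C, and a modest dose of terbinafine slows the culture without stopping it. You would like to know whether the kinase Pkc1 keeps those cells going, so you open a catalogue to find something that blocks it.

Most of you would order cercosporamide for its selectivity. For this drug, order staurosporine. With cercosporamide, your two terbinafine curves may lie on top of each other, although genetically weakening Pkc1 makes cells hypersensitive. There are even reports of it shielding sensitive mutants from terbinafine. Perhaps the compounds inactivate one another, but that is unproven, and little has been compared directly. Reading the plate more often cannot fix what happens in the well.

You may object that cercosporamide works with fluconazole, which also blocks ergosterol synthesis. It does, and that is why you must check each pairing separately.

So find the most staurosporine your strain can take while keeping roughly nine tenths of its growth. Record curves across a terbinafine series with and without that amount. At 48 hours, express each blank-corrected density relative to its own no-terbinafine control, and ask whether 80% inhibition now takes less drug. Include a hypersensitive strain if you can, because rescue exposes interference. Finally, staurosporine hits many kinases, so firm attribution to Pkc1 still takes genetics.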